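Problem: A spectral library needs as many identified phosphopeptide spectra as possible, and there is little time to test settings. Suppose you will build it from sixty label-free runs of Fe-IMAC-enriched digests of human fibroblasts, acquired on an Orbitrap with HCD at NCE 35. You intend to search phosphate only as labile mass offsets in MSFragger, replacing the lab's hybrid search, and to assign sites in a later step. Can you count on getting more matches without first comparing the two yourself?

Answer: Yes. Human Orbitrap HCD data at NCE 35–37 are exactly where a fully labile search is known to give the most phosphopeptide spectrum matches. Much of the phosphate falls off at these energies, which suits a conventional variable-modification search badly. Hybrid seems safer, since it covers both retention and loss, but it still matches fewer spectra. For label-free runs, expect about 15% more matches than hybrid and about 30% more than conventional. The number of unique peptides can grow much less.

Procedure:

1. Delete phosphate from the variable modifications. This is the step that matters most, since leaving it there keeps the search hybrid.
2. Turn on labile mode and enter mass offsets of 0, 79.96633, 159.93266 and 239.89899 Da, restricted to S, T and Y. These allow up to three phosphates.
3. Turn on delta mass localization and set the fragment remainder to −18.01056 Da, which is phosphate added minus phosphoric acid lost. Omit this remainder only for phosphotyrosine enrichments.
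4. Leave the diagnostic ion and peptide remainder fields empty.
5. Keep neutral loss removal on, because water loss has the same mass as the fragment remainder.
6. Have mass shifts reported as variable modifications, validate with Percolator and filter to 1% FDR.
7. Localize the sites afterwards, for example with PTMProphet in lability mode, without the phosphoric acid neutral loss. A summed offset can identify a peptide with two or three phosphates, but it cannot place them.

More matches do not guarantee more placed sites, so inspect the localization results for singly and multiply phosphorylated peptides separately. Search all sixty runs fully labile, and give a library entry a site annotation only when the localization step supports it.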